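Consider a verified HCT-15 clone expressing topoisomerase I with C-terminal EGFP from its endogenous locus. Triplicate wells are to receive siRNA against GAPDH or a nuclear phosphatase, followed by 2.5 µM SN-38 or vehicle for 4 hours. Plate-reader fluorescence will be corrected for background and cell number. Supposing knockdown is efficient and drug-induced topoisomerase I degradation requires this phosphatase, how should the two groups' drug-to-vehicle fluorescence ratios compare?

SN-38 traps topoisomerase I on DNA, prompting its ubiquitination and proteasomal destruction. Because the fusion is expressed from the endogenous locus, fluorescence per cell should follow the remaining enzyme. Dividing by the matching vehicle wells cancels any effect of either siRNA on starting abundance, but it does not cancel effects that arise only with drug.

One such effect could come from the tag, if it hindered degradation or survived as a fluorescent fragment. Either would push both ratios towards one. However, GFP fusions of topoisomerase I generally remain nuclear, active and responsive to camptothecins, and an engaged proteasome usually consumes EGFP along with its partner. The tag would have to prevent most of the fluorescence loss to hide the difference, which is unlikely and would be evident in the GAPDH wells.

SN-38 is also fluorescent and is absent from the vehicle wells, so its signal would not cancel. It is excited mainly in the near ultraviolet and violet, however, and absorbs very little near 488 nm. With ordinary EGFP settings its contribution should be small, as a cell-free drug blank would confirm.

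Finally, GAPDH knockdown is not entirely neutral, since reduced glycolysis could limit ATP-dependent proteolysis. That would require severe energy depletion, which is unlikely in complete medium given the residual activity of such an abundant enzyme and continued mitochondrial respiration.

The phosphatase-knockdown group should therefore have the higher drug-to-vehicle ratio. The GAPDH ratio should fall below one as topoisomerase I is degraded, while the phosphatase ratio should stay near one, falling slightly short if residual phosphatase permits some degradation. The size of the gap will depend on how much enzyme the control cells lose in four hours.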